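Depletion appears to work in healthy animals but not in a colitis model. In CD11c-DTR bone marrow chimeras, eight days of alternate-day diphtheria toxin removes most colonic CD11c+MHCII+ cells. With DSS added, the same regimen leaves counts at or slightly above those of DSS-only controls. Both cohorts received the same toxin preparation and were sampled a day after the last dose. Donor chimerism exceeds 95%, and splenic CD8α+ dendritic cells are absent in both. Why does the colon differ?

Most likely, depletion is working but the inflamed colon refills your gate with monocyte-derived cells. DSS recruits Ly6C-high monocytes, which express little CD11c and largely escape toxin, then gain CD11c and MHCII between doses. With repeated toxin, CD64+ inflammatory cells may exceed DSS-only levels and hide the whole loss of conventional DCs, though that needs confirming in your colons. The spleen and chimerism results argue against bad toxin or poor reconstitution.

I'd check in this order:

1. Split the gate using CD64, Ly6C, CCR2, CD26, XCR1, CD103 and CD11b, and count cells per colon. Judge depletion on XCR1+ cDC1s and CD64-negative CD26+ cDC2s, since total CD11b+ counts can be masked too. A fall in both against DSS-only controls, offset by CD64+ cells, many still Ly6C+, would mean conventional DC depletion is working. Report both the loss and the gain, as either could affect the colitis.
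2. If conventional DCs remain, compare colons about 12 and 24 hours after dosing. A dip and rebound indicates faster replacement from precursors, so pilot daily toxin while watching weights closely.
3. If there is no dip, check the congenic marker and DTR-linked GFP on the survivors. Host cells can persist in tissue despite high blood chimerism, and donor cells with little GFP may express too little receptor. More toxin won't remove host cells.

If you need a DC-specific result, Zbtb46-DTR chimeras are the better fallback because they spare macrophages. Anti-CCR2 can test the monocyte explanation, but it alters colitis itself. Include wild-type marrow chimeras given DSS and toxin, and compare disease severity, since depletion may worsen injury and so recruit more monocytes.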